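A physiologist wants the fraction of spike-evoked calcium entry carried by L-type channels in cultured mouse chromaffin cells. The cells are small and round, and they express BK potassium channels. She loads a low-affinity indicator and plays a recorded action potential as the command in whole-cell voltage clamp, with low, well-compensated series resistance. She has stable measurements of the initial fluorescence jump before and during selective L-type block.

The action potential here is a command imposed on a compact, well-clamped cell. Its importance follows from how the signal arises.

With a linear indicator, the initial jump is proportional to the calcium admitted during the waveform V. Let L be entry through L-type channels, R be entry through the rest, and k be a constant. If V′ is the waveform during block, then:

control = k[L(V) + R(V)]

drug = kR(V′)

Subtracting and normalizing gives:

1 − drug/control = [L(V) + R(V) − R(V′)]/[L(V) + R(V)]

The unwanted term is R(V) − R(V′). It matters in freely firing proximal apical dendrites of mouse layer-5 neurons, where ML218 plus NNC 55-0396 reduces spike height, and N-type block lengthens the spike through lost BK activation. Those effects are not consistent across laboratories, so anyone using unclamped cells should measure the local spike and retest suspected coupling with BK blocked.

Here the amplifier makes V′ equal V, whatever the BK channels do, and the term vanishes. She can calculate 1 − drug/control for each cell and report the mean as the approximate L-type share for that command.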